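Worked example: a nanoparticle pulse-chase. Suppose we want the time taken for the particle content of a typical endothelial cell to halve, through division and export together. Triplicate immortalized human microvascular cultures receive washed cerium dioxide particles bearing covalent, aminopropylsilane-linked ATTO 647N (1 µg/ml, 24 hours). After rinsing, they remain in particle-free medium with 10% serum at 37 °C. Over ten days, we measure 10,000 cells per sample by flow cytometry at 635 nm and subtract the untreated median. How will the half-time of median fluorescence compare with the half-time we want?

The cytometer counts dye, so we need to ask whether fluorescence can fall appreciably while the ceria stays put. The benchmark is division, which in a growing immortalized endothelial line should halve the load in roughly one to two days even without export. If the true half-time were 36 hours, an independent loss of signal would need a half-life of about six days to shorten it by a fifth.

Could the dye fade that quickly? ATTO 647N is chemically robust, largely insensitive to lysosomal pH, and kept in a dark incubator. Ceria is redox-active, but there is no added oxidant, and each measured cell meets the laser only briefly. Fading might affect the ten-day tail, but it is unlikely to compete with the first halving.

The attachment deserves more thought. Aminosilane layers can hydrolyse in warm medium, and phosphate binds ceria strongly, so covalent does not mean permanent. However, label shed into the medium during loading is mostly rinsed away. During the chase, the particles that count sit in acidic vesicles, where amine-catalysed siloxane hydrolysis should be slower. Detached dye must also leave the cell to lower the signal, and this lipophilic cation tends to stay in membranes, where division dilutes it too. Shedding could distort a small export rate obtained by subtracting division, but it should matter much less to the combined rate.

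Finally, repeated halving will bring the signal towards autofluorescence, and unequal inheritance of vesicles will make median subtraction less exact. Far-red background is low, so this mainly affects late points.

I would expect the half-time of median fluorescence to approximate the one you want, with any label loss making it slightly short. It should be around the doubling time, or less if export is substantial. Take it from the early decline, while the cells are still growing and the signal is well above background.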